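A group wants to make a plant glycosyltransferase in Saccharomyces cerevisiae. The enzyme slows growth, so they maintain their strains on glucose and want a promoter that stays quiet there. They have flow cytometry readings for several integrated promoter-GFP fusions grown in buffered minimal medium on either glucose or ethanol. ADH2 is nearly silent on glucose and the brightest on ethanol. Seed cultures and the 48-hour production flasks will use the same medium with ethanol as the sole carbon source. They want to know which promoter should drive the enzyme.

Begin with how a reading arises. If a cell makes stable GFP at rate s and dilutes it by growing at rate μ, its GFP concentration G follows dG/dt = s − μG. During sustained growth, G approaches s/μ. Both rates depend on the cell's physiological state, so a ranking carries over when production reproduces the state in which it was measured.

That condition fails in a minimal-medium glucose batch. Cells that exhaust glucose and turn to their own ethanol can give far less ADH2 expression than cells grown on ethanol, possibly because protein synthesis is limited by then. Such a process needs a time course across the shift, with SSA1 and HXT7 as candidates.

Here, both seed and production cultures grow on ethanol alone. The production cells never pass through glucose exhaustion, and the existing readings describe the relevant state. ADH2 is the right first choice, and the remaining steps are routine.

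1. Larger and more complex cells tend to give more signal. Using mean fluorescence, forward scatter and side scatter from 5,000 to 10,000 freshly sampled cells, calculate N = FL / sqrt(FSC × SSC).

2. Cells also fluoresce without GFP. Obtain Nref from a GFP-free strain grown in parallel, and express the excess as 100 × (N / Nref − 1) percent.

3. The rate s also depends on gene dosage and transcript stability, so confirm that the fusions share a locus, copy number and terminator.

4. The enzyme imposes a burden that GFP may not. Put its gene behind ADH2 and the next-best promoter that is quiet on glucose, and compare growth and titre at 48 hours. Both measurements matter, because a strain can grow well simply by making almost nothing.

Unless that comparison favours the runner-up, the group should produce with ADH2.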